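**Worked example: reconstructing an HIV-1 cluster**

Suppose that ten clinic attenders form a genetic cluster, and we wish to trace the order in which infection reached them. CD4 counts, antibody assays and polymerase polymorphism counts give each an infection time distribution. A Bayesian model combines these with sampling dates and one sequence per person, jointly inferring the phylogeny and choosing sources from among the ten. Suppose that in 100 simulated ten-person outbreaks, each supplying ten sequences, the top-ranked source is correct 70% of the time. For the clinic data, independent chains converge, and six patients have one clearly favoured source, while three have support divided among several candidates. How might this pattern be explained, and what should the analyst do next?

The pattern most likely reflects differences in how informative the data are about each transmission. The analyst should report the six favoured links with their probabilities, give candidate sets for the other three, and present the infection order as partly resolved. The remaining patient is the inferred first case, who has no source within the cluster.

A source stands out when infection times are well separated and the phylogeny agrees. Support divides when several candidates have overlapping infection time distributions and similar sequences. Since the chains converge, running them longer will not settle those cases.

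Could an unsampled intermediate have distorted the whole reconstruction? If A infected a missing person who then infected B, B's virus still descends from A's, and A was still infected first. The model will tend to name A, or spread B's support among close relatives. The other patients' dates and sequence relationships are unchanged, so the effect is mainly local and the inferred order should survive. A link simply means transmission that may be direct or indirect.

Next, the analyst should inspect the three ambiguous patients' candidates for overlapping dates, and seek previous negative tests or multiple sequences per person if finer resolution is needed. The simulated accuracy suggests that roughly six of nine top-ranked sources would be correct under comparable conditions, so even favoured links remain probabilistic.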